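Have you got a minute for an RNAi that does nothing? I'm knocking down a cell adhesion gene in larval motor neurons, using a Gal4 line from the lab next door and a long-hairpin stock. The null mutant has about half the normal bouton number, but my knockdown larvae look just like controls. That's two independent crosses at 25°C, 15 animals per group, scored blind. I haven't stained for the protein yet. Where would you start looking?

I'd start with weak knockdown, which is common with long hairpins in neurons. Add UAS-Dicer-2 and raise the cross at 29°C, with driver plus Dicer-2 controls at the same temperature, since both changes can affect the NMJ. Do the protein stain now as well, with knockdown, control and null larvae in one tube. If the protein is also in muscle, that signal can mask presynaptic loss, so look at the axons and cell bodies too.

Next, check the borrowed driver by crossing it to UAS-mCD8-GFP. It needs to label the neurons you score, and to come on early, because a stable adhesion protein made in the embryo can last for days. OK371-Gal4 or elav-Gal4 would be good alternatives. If either parent stock carries a balancer, make sure you are excluding those larvae.

If the protein is gone from the neurons and boutons are still normal, the gene may be needed in muscle or glia, or on both sides of the synapse. Try the hairpin with 24B-Gal4 and repo-Gal4, then with neuronal and muscle drivers together.

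If the protein persists, use an independent hairpin, ideally a short TRiP one, or knock down in a null heterozygote. The best fallback is tissue-specific rescue of the null, which tells you where the gene acts without relying on RNAi.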